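In Xenopus egg extract, replication forks converging on five tandem Cas9 H840A nickase targets in a plasmid collapse into DNA breaks efficiently but show no detectable completion of repair synthesis. One target gives inefficient collapse yet detectable, highly variable synthesis. Stacking targets to boost collapse can therefore wrongly suggest that converging forks cannot complete repair.

Five enzyme-free nicks allow completion, so nick number alone is not responsible. Multiple Cas9 molecules may stay bound and obstruct repair, although the contrast could partly reflect measurement, such as products migrating outside the scored gel band.

If any nick will do, this recipe gives nearly complete collapse and control-level synthesis with converging forks, though repair often deletes repeats:

1. Alternate six tet operators with five Nb.BsmI sites on one strand. Nick and gel-purify the plasmid.
2. To inhibit resealing, prebind about 36 μM Tet repressor for one hour and add 5 μM to the nucleoplasmic extract mix.
3. Omit repressor for the no-collapse control.

If Cas9 is required, one target is workable, though full repair isn't established. Add the nickase complex for the last 10 minutes of the 30-minute licensing incubation that precedes replication. Run several independent experiments.

Estimate the collapsed fraction from undigested early samples as f = 2L/(L + C), where L and C are the linear and circular monomer signals. The one-target plasmid's linear band can overlap the loading control. If so, use f = 2(1 − R). Here R is the circular monomers' share of lane signal just after replication, divided by their maximum share without collapse.

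At 120 minutes, purify and digest the radiolabeled products. Normalize the fragment spanning the nicks to a control fragment and to the no-collapse reaction. Without repair, converging forks should give 1 − f/2, adjusted for replication efficiency. Score completion against this baseline, because breaks can disappear without detectable synthesis. Overestimating f mimics repair.

The effect isn't established for two to four targets, other nickases such as D10A, or cells, so include a one-target comparison there. Stacking remains reasonable for simply producing or counting initial collapses, which precede repair.

Before trusting a Cas9 array to measure completion, run it beside a one-target plasmid with converging forks. Give each a nuclease-dead control, use the same collapse formula and a control fragment Cas9 cannot nick, and inspect the whole digest lane.

If shifted bands or smears appear, characterize them before calling repair absent. If neither plasmid exceeds baseline, test the extract with repressor-protected nicks. If the array clearly exceeds baseline and repairs as well per collapse, keep it. If it repairs less, switch to one target or repressor-protected nicks.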